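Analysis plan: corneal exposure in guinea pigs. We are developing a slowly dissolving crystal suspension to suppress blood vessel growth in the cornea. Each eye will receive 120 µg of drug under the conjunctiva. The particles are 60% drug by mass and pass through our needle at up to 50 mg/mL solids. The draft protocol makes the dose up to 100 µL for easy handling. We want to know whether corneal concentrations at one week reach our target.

The draft uses 25 times more fluid than this dose needs. Minimum volume is dose divided by the product of drug fraction and maximum injectable solids concentration: 0.12 mg/(0.60 × 50 mg/mL) = 4 µL. A large, dilute bleb can leave several times less drug in the tissue at one week, possibly because it exposes the particles to more conjunctival blood vessels and lymphatics. Testing only 100 µL could therefore make us reject an adequate dose.

The primary group will receive 4 µL, placed anteriorly, once assays of the needle output confirm reproducible delivery. Because the volume evidence is thin and comes from other species, a second group will receive 100 µL with identical drug and excipient masses, differing only in saline. We will record reflux and set the quantification limit for the lower levels expected in that group.

We will analyze log concentrations and report each geometric mean against the target, along with the ratio between groups and its 95% confidence interval. A shortfall at 100 µL alone will not count against the drug.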